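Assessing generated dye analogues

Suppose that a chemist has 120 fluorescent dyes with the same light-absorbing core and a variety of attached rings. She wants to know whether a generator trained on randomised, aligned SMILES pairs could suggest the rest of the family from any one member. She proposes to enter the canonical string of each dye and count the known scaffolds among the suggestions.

The telling detail is that the model learned from randomised pairs but will be examined on canonical strings. Two spellings of one molecule need not yield the same analogues. In ANNalog, on orexin-2 antagonists with one core, spelling the core first lifts sampled scaffold recall from around 5% to around 20%. Making the decoder begin with it adds a few more points. Models trained solely on canonical SMILES can lose recall from such rewriting and should keep canonical inputs.

To prepare a dye, locate its core by substructure search and generate shuffled, non-canonical strings, retaining one whose atom output order starts with the entire core. Preload the decoder with those tokens, keeping substitution sites open, and take 5,000 multinomial samples. Recall is the number of distinct known Bemis–Murcko scaffolds found divided by the number known, with the input's own excluded throughout, averaged across dyes.

Because dyes are quite different chemistry, the chemist should run canonical, randomised core-late, core-first and forced-core versions of a few dozen at equal budget. She should then assess the family with the version that does best on recall and core retention.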